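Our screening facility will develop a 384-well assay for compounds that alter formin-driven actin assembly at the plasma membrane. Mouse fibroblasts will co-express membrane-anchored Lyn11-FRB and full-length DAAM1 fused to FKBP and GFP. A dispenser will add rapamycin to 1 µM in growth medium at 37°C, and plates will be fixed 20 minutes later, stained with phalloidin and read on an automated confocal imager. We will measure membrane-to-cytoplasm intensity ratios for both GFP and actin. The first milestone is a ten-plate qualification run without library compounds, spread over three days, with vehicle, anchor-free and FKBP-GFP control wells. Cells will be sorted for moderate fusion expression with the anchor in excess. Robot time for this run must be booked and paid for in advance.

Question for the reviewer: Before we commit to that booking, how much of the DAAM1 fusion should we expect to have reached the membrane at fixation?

Twenty minutes is ample for recruiting a freely soluble FKBP fusion. Rapamycin at 1 µM is far above the nanomolar concentrations needed to form the ternary complex, even allowing for serum binding. It is also well below the tens of micromolar at which it would occupy much FRB on its own, and sorting for excess anchor should prevent a shortage of docking sites. Size is no obstacle either. The fusion is about 160 kDa, or 320 kDa as a dimer, and even at a sluggish 1 µm² per second it would diffuse the few micrometres to a membrane within seconds.

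Those arguments apply only to molecules that are free to move, however. Full-length DAAM1 carries an N-terminal localization region, binding sites for Rho and Dishevelled, and an actin-binding FH2 domain. In fibroblasts, a substantial share could be held on actomyosin structures or internal membranes. Autoinhibition restrains actin assembly but need not prevent those attachments. Rapamycin can only capture molecules that reach the anchor, so their release would set the pace. A pool with a residence time of one minute would be almost entirely available by fixation, whereas one with a residence time of an hour would have released under 30 percent. Nothing in the proposal distinguishes these cases. Any DAAM1 already at the cortex would further narrow the measurable change.

The planned controls would identify this problem only after the money was spent. FKBP-GFP could translocate almost completely while DAAM1 barely moved, leaving ten plates with no usable assay window.

I would therefore expect partial recruitment, with a real possibility of very little, and would not budget on near-complete translocation. I am confident that the dose and timing suffice for the soluble pool, but the size of that pool is unknown, so no overall percentage is defensible.

I recommend holding the booking until one hand-dosed plate of the sorted cells has been fixed at 0, 5, 20 and 60 minutes, alongside vehicle and FKBP-GFP wells, and read on the intended imager. Book the run if the DAAM1 wells separate clearly from vehicle in both GFP and actin ratios at 20 minutes.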